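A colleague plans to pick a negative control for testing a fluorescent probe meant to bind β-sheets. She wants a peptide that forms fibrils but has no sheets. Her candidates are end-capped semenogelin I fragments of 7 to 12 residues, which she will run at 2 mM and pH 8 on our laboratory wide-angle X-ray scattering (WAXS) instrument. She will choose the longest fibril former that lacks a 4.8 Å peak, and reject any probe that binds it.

The usual approach treats the 4.8 Å strand reflection as a yes-or-no test for β-sheets, but only its presence is good evidence. Under these conditions, fragments of about 7–9 residues can form β-sheet fibrils that show a peak near 6 Å and none apparent at 4.8 Å. Her control would probably contain the very structure it is meant to lack, and she could discard good probes for binding it.

She should choose the control by amide I infrared. First she should exchange trifluoroacetate, which obscures that region, for chloride. She should then make one D₂O preparation of each candidate and split it for infrared and WAXS on the same day, with aggregates in the beam. Splitting matters because samples that differ in counterion, solvent or age could differ in structure.

A strong, narrow band near 1620 cm⁻¹ indicates β-sheets, even alongside signals at 1640–1660 cm⁻¹. Less extended sheets can absorb at 1630–1635 cm⁻¹ instead.

My recommendation is to exclude every candidate with a sheet band from the negative controls, even if that means looking outside this series.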